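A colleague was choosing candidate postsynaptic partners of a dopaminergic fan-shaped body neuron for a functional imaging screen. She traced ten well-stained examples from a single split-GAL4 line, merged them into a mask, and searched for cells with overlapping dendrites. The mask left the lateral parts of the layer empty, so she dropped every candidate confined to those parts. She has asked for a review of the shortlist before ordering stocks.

Masks like this come from neurons that all developed carrying the same driver. If that driver truncates arbors, as can apparently happen, every well-stained example can lack territory, and real partners get discarded. The evidence is limited, so she should check directly.

She should compare known types in her line with their counterparts in other lines, looking for shared shortening. She should also find her neuron, by soma and tract, in an independent driver or another genotype's electron microscopy reconstruction, and base the mask on that extent. Until then, the lateral candidates stay on the list.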